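A cell biologist would naturally assume that a gentle detachment reagent leaves cells as it found them. Yet prolonged, warm Accutase treatment lowers macrophages' staining for the surface protein CD11b, probably by cutting it. The general difficulty is that an enzyme added for one job takes whatever else it can reach, and treating every group alike doesn't guarantee equal losses.

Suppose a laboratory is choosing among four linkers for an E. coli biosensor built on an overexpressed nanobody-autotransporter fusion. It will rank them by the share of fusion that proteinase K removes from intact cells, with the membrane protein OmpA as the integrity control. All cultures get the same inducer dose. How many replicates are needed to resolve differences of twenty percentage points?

Before counting replicates, ask whether this enzyme also exceeds its brief, since repetition cannot average away a consistent extra loss. Proteinase K stands where Accutase stood, and fusion inside the cell is the unintended casualty. Difficult fusions can let the protease through the envelope, to a degree that depends on the construct. Because loss is scored as display, the most damaging linker could win, with excellent error bars.

Unlike the macrophage worker, this laboratory needs digestion for its readout, so it must measure the stray loss. OmpA won't do. Possibly because it is anchored, about 90% can persist while the soluble periplasmic protein SurA drops by nearly half. Pilot each linker in, say, three independent cultures, measuring fusion and SurA in the same mock and digested samples. Advance only linkers whose fusion loss clearly exceeds SurA loss, and confirm them by surface staining. Then size the main experiment from the variation in those paired measurements.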